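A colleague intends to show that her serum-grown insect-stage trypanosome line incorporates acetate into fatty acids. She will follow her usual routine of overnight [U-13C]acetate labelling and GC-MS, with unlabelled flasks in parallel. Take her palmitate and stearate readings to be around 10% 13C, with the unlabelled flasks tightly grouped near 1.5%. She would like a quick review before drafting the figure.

Her fatty acid enrichment stands far above the unlabelled controls and their scatter, which settles the matter. Trouble arises when that signal is flat: serum-grown procyclic Trypanosoma brucei can show no clear 13C in fatty acids even though 14C-acetate enters them about as readily as it enters sterols. A flat reading would therefore mean only that labelling was below detection. Here the instrument is plainly detecting the label, so a radioactive assay is unnecessary for her claim. She should proceed with GC-MS, plot the controls alongside, and report that acetate is incorporated into fatty acids.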